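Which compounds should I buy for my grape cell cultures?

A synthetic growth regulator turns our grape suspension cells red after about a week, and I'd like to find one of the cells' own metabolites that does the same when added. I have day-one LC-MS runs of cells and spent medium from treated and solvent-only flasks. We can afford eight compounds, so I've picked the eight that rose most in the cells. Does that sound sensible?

Best answer: Before ordering, run a small targeted follow-up with solvent, your regulator and a close relative that leaves the cells pale. Confirm that the relative reaches its target, or it will mislead you. Many of your large increases may have nothing to do with pigment, and this control helps expose them.

Remove medium ingredients and changes shared with solvent, keeping significant falls as well as rises. Use ANOVA and Tukey's test on each metabolite. Your best candidates differ between the regulator and both controls, while the relative resembles solvent. Other differences between the two compounds come next, and shared responses come last.

Then integrate each candidate in the raw medium files by mass and retention time, with no intensity cutoff. An exported signal can drop in cells yet be too dilute outside to enter your peak table. Promote anything rising there, but keep undetectable candidates.

Buy the exact leaders and measure pigment and viability across doses. This approach has slim support, from animal cells, and many falls just reflect consumption, so let the flasks decide.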